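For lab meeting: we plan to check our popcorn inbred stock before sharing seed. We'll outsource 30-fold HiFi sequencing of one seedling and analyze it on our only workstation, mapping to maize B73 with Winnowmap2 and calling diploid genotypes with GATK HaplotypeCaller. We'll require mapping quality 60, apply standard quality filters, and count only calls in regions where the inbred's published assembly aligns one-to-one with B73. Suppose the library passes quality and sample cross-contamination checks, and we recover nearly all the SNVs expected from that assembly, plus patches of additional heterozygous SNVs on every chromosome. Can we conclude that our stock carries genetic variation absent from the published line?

Recovering nearly all the expected SNVs supports your stock's identity, but the extra calls need their own explanation. Random sequencing error is a poor candidate: at 30-fold coverage a heterozygous allele has about fifteen supporting reads, while HiFi substitution errors are well below one percent. Your contamination checks also make a mixed sample unlikely.

Misplaced reads are a much larger concern. The maize genome is over two gigabases and roughly 85 percent repetitive, and inbreds differ by hundreds of megabases of unshared sequence. Reads from a popcorn segment missing in B73 can land on a related copy, alongside the reads that belong there. If the copies differ by one percent, a single 20-kilobase stretch yields about 200 apparently heterozygous SNVs. Only a tiny fraction of the unshared sequence needs to behave this way to put patches on every chromosome, while leaving your expected SNVs almost untouched.

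Your filters do not exclude this. Mapping quality 60 means that a placement is much better than the alternatives in B73, which may lack the true source altogether. The one-to-one restriction describes how the assemblies align, and does not stop reads from elsewhere entering those regions. HaplotypeCaller then sees two well-supported alleles and calls a heterozygote. Residual heterozygosity or an old outcross could also give patches, so their presence alone cannot decide the matter.

So no, you could not yet conclude that, because the risk of a mapping artifact is substantial. Map the same reads to the inbred's own published assembly, which costs about one more run on your workstation. Patches caused by B73 should disappear as reads return to their proper copies. Treat as evidence of stock variation only those that persist with balanced alleles at normal depth, since excess depth would suggest a repeat collapsed in that assembly.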